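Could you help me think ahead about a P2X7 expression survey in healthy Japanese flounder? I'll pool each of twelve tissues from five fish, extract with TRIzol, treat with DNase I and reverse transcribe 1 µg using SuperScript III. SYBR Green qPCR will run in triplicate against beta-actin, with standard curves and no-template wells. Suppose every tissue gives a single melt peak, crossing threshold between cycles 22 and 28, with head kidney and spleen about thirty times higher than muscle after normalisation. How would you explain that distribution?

I start from what SYBR Green sees, which is any double-stranded product. A single melt peak argues against primer dimers and mixed products, but genomic DNA could give the same amplicon if the primers sit within one exon, and no-template wells would not reveal it.

If there were no P2X7 transcript at all, what would I expect? After TRIzol and DNase I, residual DNA should give late or absent signals, probably well into the thirties. A threshold cycle of 28 represents very roughly hundreds to a thousand copies, and cycle 22 about sixty times more. With the flounder's compact genome, the strongest signals would need on the order of ten nanograms or more of genomic DNA per well, comparable to the entire RNA input. That is implausible after digestion. A trace could slightly raise the weakest tissues, which a no-reverse-transcriptase well would show, but it would not create this pattern.

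Next I wonder about the denominator, because beta-actin is not constant across tissues. Skeletal muscle mainly uses alpha-actin and tends to have relatively little beta-actin, which would raise its normalised P2X7 value and shrink the contrast. Also, thirtyfold is about five cycles, which fits within the six-cycle raw spread from equal RNA inputs. Provided that muscle lies at the late end, I would expect the reference to affect the exact ratio without changing the broad ranking.

I would therefore read this as widespread P2X7 expression with real enrichment in immune tissues. Head kidney is a major blood-forming and immune organ in teleosts, and both it and spleen are rich in macrophages and other leukocytes, which use P2X7 to sense extracellular ATP. Muscle consists mostly of fibres, with few resident immune cells. The likeliest explanation is this difference in cell composition, consistent with a role in innate immune surveillance, although pooled tissue RNA cannot distinguish more expressing cells from more transcript per cell.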